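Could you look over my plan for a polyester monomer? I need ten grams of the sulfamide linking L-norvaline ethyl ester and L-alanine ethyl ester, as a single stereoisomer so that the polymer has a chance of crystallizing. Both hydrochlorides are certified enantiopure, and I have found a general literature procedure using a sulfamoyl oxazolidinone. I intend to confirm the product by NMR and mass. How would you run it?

The standard oxazolidinone displacement needs prolonged heating with base, which can yield diastereomers that mass cannot distinguish. Instead, heat the norvaline salt in acetonitrile with 3.3 equivalents of sulfuryl chloride, base-free, at 60 °C for 24 hours, scrubbing the gases. Evaporate, extract into ether, filter and concentrate. Add 1.1 equivalents of alanine salt in dichloromethane, chill, then add 1.3–2.1 equivalents of triethylamine. Work up after half an hour at room temperature. The risk is unproven for your pair, so start small and quantify any doubled NMR signals in the crude.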